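A physiologist would naturally assume that fat samples cultured alike will respond alike. Yet angiotensin II lowers the message for a fat-processing enzyme in visceral fat from fed rats, and fails to do so in fat taken at the same midday hour from fasted ones. Fasting probably leaves the tissue short of a signalling protein.

A retinal physiologist might likewise expect one period of darkness to equal another. But certain primate retinal cells can give larger responses to dim flashes once they have been through a spell of light, probably because it weakens their normal suppression. Both preparations retain something of conditions that no longer apply.

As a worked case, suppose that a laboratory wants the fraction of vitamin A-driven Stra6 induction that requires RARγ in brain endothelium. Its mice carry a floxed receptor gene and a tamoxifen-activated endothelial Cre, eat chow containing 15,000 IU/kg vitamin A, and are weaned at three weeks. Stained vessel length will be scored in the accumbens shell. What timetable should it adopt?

The measurement will follow a change of conditions, but may reflect what came before it. Rearing on chow corresponds to the donor's feeding or the retina's illumination, and deletion to the apparent fresh start in culture or darkness. The mechanisms differ, so the persistence has to be known for this system: Stra6 already induced falls only moderately over seven weeks, probably because existing protein survives. The calculated dependence would be too low.

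Dark responses can simply be recorded first, but an uninduced mouse has to be specially reared. Withhold the ligand until the receptor is gone. Feed dams a vitamin A-free diet from embryonic day 14 and continue it after weaning, with health checks. Inject knockouts and Cre-negative littermates with 2 mg tamoxifen on three consecutive days at four weeks. Refeed at 14,000 IU/kg from five weeks, which recovers the control signal, and collect at six. Leave some mice of each genotype depleted, take induction as refed minus depleted signal, and calculate dependence as 1 − (knockout induction / control induction).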